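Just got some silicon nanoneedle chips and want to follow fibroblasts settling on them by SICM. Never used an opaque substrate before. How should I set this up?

The SICM feedback works just as well on an opaque chip, but you lose the view from an inverted microscope. I'd fit a long working distance camera or stereomicroscope looking down obliquely, with reflected light, and practise on a spare chip with fixed cells.

1. Anchor the chip flat in a 35 mm dish with a little silicone, fully cured. Sterilise and wet it with 70% ethanol, then exchange into PBS without drying, which can pull fine needles together. Porous silicon dissolves in medium over hours to days, so include a cell-free control if yours is porous.
2. Seed at around 5,000 to 10,000 cells per cm², or somewhat more if you must search blind. Allow 20 to 30 minutes for attachment, since the pipette can displace loose cells.
3. Work at 37 °C in HEPES-buffered medium, with 2 to 3 mm of liquid above the chip. Let the stage equilibrate, limit evaporation and keep the bath electrode off the silicon.
4. Start with a roughly 100 nm pipette, 200 mV and a 0.5% setpoint. Remember that the chip stands about 0.5 mm above the dish. Approach over a flat margin if there is one, then retract generously before moving.
5. Set hops to clear the needles plus the cell. Newly attached fibroblasts can be 15 µm tall, so check your Z range, and reduce the hop as they spread.
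6. Survey 50 to 80 µm at 64 × 64 pixels, then follow one cell edge in a 10 to 20 µm field, aiming for a frame every five minutes or so.

Sharp bare needles may look short or vanish, because walls nearly parallel to the pipette barely block the current. Membrane-covered ones can still show, though short bumps on cells needn't mean broken needles. Take their dimensions from SEM, and don't base your hop height on their apparent height. To see bare needles, try tilting the pipette and its hopping axis to about 33° above the chip, with hops over twice the height to be cleared. This can also make room for a water immersion objective. Test it on the spare chip, and rotate the data into substrate coordinates before measuring.

If finding cells is too slow, label them and map their positions relative to a chip corner on an upright fluorescence microscope. Fix companion chips at 0.5, 1, 2 and 4 hours to check that scanning isn't altering spreading.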